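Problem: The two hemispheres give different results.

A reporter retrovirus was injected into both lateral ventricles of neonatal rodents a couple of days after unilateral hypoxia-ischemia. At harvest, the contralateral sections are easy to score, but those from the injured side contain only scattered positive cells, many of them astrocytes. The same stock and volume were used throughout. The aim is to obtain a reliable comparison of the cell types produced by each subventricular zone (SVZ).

Most people first remake the virus or raise the dose. Neither restores missing target cells. Conventional retroviruses label accessible cells that are dividing near the time of delivery, chiefly progenitors, and the insult acutely depletes these. Surviving stem cells expand but remain a small minority. Sparse labeling is thus expected even after a good injection.

Keep the doses equal and proceed as follows.

1. Measure the starting deficit. Collect pilot brains 48 hours after delivery, while most labeled cells are still in the SVZ. Compute R = injured count / contralateral count.

2. Scale the sampling. Allow approximately 1/R times the injured tissue to score equal cell numbers. At R = 0.25, that is four times as much.

3. Validate the reference side against shams given hypoxia alone.

4. Repeat the ratio at final harvest. A value that starts low points to fewer founders or very early death, while a later decline points to reduced survival or expansion. Counts of dividing SVZ cells at injection and subsequent apoptosis staining help distinguish these.

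5. Identify cells after about three weeks, using GFAP for astrocytes and GST-pi for oligodendrocytes. Give faint and double-negative cells their own categories, as they may be immature.

6. Put a count beside every percentage. This matters most for the conclusion. The fold change in number equals R × (injured fraction / contralateral fraction), with R taken from the same region and harvest. If that R is 0.25, a tripled astrocyte fraction represents a quarter fewer labeled astrocytes.

7. Weigh selective loss of founders or progeny before inferring that cells changed fate.

This guidance rests on small samples from a single injury model and injection time, so let the pilot set the numbers. The deficit may not appear with milder insults, later delivery, adult animals, labeling before injury, or vectors that enter nondividing cells.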